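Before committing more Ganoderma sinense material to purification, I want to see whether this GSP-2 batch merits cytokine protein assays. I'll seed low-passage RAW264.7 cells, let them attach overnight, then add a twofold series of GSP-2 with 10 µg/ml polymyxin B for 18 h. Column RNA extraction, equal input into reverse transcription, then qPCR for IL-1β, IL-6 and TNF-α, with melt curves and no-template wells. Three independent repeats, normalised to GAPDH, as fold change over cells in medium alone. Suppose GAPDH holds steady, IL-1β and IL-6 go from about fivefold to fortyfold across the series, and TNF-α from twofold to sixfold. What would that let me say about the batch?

Polymyxin B binds lipid A and suppresses ordinary endotoxin contamination, while qPCR against steady GAPDH reports relative transcript levels. Could polymyxin itself be stimulating the cells, given that my calibrator lacks it? At 10 µg/ml it should do little, and it is the same in every treated well. Any contribution might shift the fold changes over medium, but would not account for IL-1β and IL-6 climbing about eightfold, and TNF-α threefold, as only GSP-2 increases.

I could therefore say that this batch raises all three cytokine transcripts dose-dependently and merits protein assays. I'll run supernatant ELISAs for IL-6 and TNF-α, and measure IL-1β in lysates, since RAW264.7 cells release little mature IL-1β.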